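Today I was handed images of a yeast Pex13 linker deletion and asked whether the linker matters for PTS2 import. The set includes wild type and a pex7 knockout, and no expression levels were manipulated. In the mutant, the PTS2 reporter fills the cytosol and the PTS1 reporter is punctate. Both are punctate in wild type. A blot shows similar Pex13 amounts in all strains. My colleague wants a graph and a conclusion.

Would spare Pex7 mislead me here? That happens when a mutant looks normal because extra carrier keeps delivery going. This mutant already leaves PTS2 cargo in the cytosol at native expression, so there is no need to lower Pex7. I will measure peroxisome-to-cytosol ratios for both reporters and plot them by independent culture alongside the controls. If the numbers match the images, I will conclude that the linker is needed for normal PTS2 import while PTS1 import is preserved, without assigning the defect to entry or recycling.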